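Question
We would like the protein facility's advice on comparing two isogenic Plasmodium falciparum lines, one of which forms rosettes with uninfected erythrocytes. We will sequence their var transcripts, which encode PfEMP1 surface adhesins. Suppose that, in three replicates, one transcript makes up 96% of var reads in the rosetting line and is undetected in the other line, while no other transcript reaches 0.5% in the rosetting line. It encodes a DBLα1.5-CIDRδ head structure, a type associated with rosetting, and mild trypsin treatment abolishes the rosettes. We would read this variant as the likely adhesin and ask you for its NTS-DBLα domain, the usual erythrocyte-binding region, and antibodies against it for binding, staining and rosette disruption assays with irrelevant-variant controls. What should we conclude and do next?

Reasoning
Isogenic lines can differ in more than their dominant var transcript, so it is worth asking whether something travelling with that difference could make the rosettes.

The strongest alternative is another variable surface protein. RIFINs and STEVORs are known to contribute to rosetting in some parasites, and var sequencing would miss them. Trypsin sensitivity fits PfEMP1, which is characteristically easy to cleave, but does not exclude the others. Still, this explanation requires the one dominant transcript to encode a rosetting-associated head structure by coincidence. Your proposed disruption assay also addresses it directly, so it gives no reason to delay.

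A minor PfEMP1 could be responsible if only a small subpopulation formed rosettes. With every other transcript below 0.5% in three replicates, it could hardly explain a substantially rosetting culture. Differences in parasite stage at harvest could alter total var abundance, but are very unlikely to turn an undetected transcript into 96% of reads.

The comparison line might instead have lost knobs or protein export during culture. That could explain its failure to rosette, but would not identify a better candidate in the line that does. Staining live cells will show whether your candidate reaches the surface there.

Finally, the variant could be right and the fragment wrong, because binding might involve another domain or a serum protein. From what is known of rosetting variants, NTS-DBLα is nevertheless the best first choice. Failure of the isolated domain to bind would therefore not eliminate the whole protein, while your irrelevant-variant controls cover general stickiness and nonspecific antibody effects.

None of these alternatives warrants changing the plan. I am quite confident that this variant is the adhesin, and “likely” is the right word while the evidence remains correlative. Send us the construct request, and we should proceed with the NTS-DBLα domain and antibodies as you describe. Specific erythrocyte binding, surface staining of the rosetting line and disruption of its rosettes would together make a strong case that this variant mediates the adhesion.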